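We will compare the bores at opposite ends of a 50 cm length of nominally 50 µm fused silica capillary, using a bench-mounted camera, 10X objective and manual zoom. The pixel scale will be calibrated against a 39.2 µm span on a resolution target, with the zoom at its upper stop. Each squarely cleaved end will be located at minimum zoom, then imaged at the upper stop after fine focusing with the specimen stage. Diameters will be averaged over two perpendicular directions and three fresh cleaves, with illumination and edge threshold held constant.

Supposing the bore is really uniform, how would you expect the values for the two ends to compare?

Changing zoom between specimens would matter if it left the magnification different from that used for calibration. Here, calibration and every measurement use the same mechanical stop, and focusing with the stage restores the same object distance. It would take a 2% scale change to shift the diameter by 1 µm, far more than a sound stop should allow. Fixed illumination and threshold make edge bias common to both ends, while perpendicular measurements and fresh cleaves average down the remaining variation.

The two ends should therefore agree within measurement scatter, roughly a few tenths of a micrometre, at a value near, though not necessarily exactly, 50 µm.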